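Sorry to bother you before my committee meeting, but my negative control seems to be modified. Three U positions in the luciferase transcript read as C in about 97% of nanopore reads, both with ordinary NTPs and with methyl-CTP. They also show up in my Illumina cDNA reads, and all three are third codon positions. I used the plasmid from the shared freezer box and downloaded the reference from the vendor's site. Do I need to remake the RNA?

No, you don't need to remake it. Your plasmid almost certainly has C at those three positions and simply differs from the reference you downloaded.

The changes appear with ordinary NTPs, so methyl-CTP isn't causing them. They appear in Illumina reads, so they aren't nanopore miscalls. And 97% is about what a true sequence difference looks like after nanopore error. U-to-C changes at third codon positions are also always synonymous in the standard code, so the luciferase protein is unchanged. The freezer box probably holds a slightly different version of the construct.

To tidy this up:

- Send the same plasmid prep you transcribed for whole-plasmid sequencing, or Sanger sequence across the three sites. This usually takes a day or two and settles it directly.
- Meanwhile, correct the three bases in a copy of your reference, using the Illumina consensus, and realign both samples. Rerun any signal-level analysis too, because a wrong reference base changes the expected current at neighboring positions.
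- Count these positions as Cs in your analysis, since they can carry methyl-C in the modified transcript. If you can't rerun things before the meeting, mask them and about four bases on either side.

In the unlikely event that the plasmid matches the vendor's sequence, check which tube or PCR product actually went into the transcription. Either way, save the verified map where the next user of that box will find it.

For the committee, you could say: "The transcript has three synonymous differences from the vendor's reference, seen in both RNA preparations and supported by Illumina sequencing. I'm treating them as template variants and confirming the plasmid sequence." Your negative control is still valid.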